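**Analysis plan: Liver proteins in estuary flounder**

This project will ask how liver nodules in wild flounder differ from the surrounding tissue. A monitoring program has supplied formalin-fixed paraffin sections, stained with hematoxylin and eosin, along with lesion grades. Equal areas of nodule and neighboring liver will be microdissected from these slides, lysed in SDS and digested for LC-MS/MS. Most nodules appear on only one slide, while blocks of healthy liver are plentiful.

**Preparation.** Proteins will be purified on SP3 beads before reduction and alkylation. The customary reverse order can leave H&E tissue with as little as a fifth of its normal peptide yield, an effect tentatively attributed to eosin.

Lysates free of DTT and iodoacetamide will be bound to 200 µg of beads in about 70% acetonitrile. Two washes in 70% ethanol and one in acetonitrile will follow. Once resuspended in 50 mM ammonium bicarbonate, samples will receive 10 mM DTT (45 minutes, 50 °C), then 20 mM iodoacetamide (45 minutes, 22 °C, in darkness), before trypsin digestion and peptide clean-up.

**Validation.** Evidence is sparse and does not cover fish. Paired stained and unstained sections from several healthy livers will therefore undergo both orders first. The endpoint is the stained-to-unstained ratio of fluorometric peptide yield per tissue amount, since identification counts at equal loading would mask a loss. Missed cleavages will also be compared.

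**Decision.** Nodules will be processed once early purification gives a ratio near one and profiles cluster by fish rather than by stain.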